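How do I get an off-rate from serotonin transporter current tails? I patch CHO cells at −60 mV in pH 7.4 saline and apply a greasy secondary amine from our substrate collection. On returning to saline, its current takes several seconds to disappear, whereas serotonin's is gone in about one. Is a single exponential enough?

Your amine may be entering cells uncharged, leaking back and rebinding. Record both substrates at external pH 5.5 to limit entry. Buffer washout can stay misleadingly slow even there, so switch from five to ten times Km straight into 100 µM cocaine, also at pH 5.5, within 100 ms. Then fit single exponentials.

If the gap closes, it reflected rebinding, and neither off-rate is resolved. Surviving slowness supports slow release or a slow conformational change. Experience differs between labs, so compare buffer and blocker in your own cells.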